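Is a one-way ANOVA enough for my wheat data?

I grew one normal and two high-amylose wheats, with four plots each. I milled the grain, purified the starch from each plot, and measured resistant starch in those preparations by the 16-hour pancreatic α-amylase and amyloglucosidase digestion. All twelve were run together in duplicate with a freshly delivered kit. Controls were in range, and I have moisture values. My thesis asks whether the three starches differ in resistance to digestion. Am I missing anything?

Your usual analysis is fine.

There is a known trap when this digestion is used on wheat wholemeal. A change of pancreatic α-amylase lot can double the reading while kit controls stay nearly the same. The shift varies between flours, so even a fold difference measured within one run needs confirming with a second lot.

What went into your tubes, though, was purified starch, and your question is about those starches. The effect appears to involve the flour matrix, which you removed, and purified starches appear essentially unaffected. You can go ahead as follows.

1. Convert each result to dry weight by dividing by (1 − moisture fraction).
2. Check duplicates against your normal repeatability limit and average them. The plot is the biological replicate, so you have four values per wheat.
3. Plot the twelve values. If the spread grows with the mean, take natural logarithms before analysis.
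4. Fit a one-way ANOVA with wheat as the factor, giving 2 and 9 degrees of freedom. If the field was laid out in blocks, add a block term. Inspect the residuals.
5. Use Tukey's procedure for the three pairwise comparisons, and report differences with 95% confidence intervals. If you used logarithms, exponentiate the differences and their limits to obtain ratios.
6. In your methods, give the purification procedure, control results and reagent lots, including the α-amylase lot.
7. Label the values as resistant starch in purified starch. They cannot stand in for values in the original flours.

The evidence that purified starch is insensitive to the lot rests on little replication. You could check it by running a few retained preparations when another lot arrives, but that need not delay this analysis. If a later chapter compares the wholemeals themselves, assay those together with one lot, include reference wholemeals, and repeat with a second lot before quoting a ratio.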